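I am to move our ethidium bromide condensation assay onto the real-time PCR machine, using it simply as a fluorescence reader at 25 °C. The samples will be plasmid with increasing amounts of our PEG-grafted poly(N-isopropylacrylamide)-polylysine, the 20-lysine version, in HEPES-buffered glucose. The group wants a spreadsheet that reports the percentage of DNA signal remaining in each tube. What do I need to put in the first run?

My instinct is to give the spreadsheet one background cell for dye alone. But this polymer preparation can make ethidium about a quarter fainter with no DNA around, and changing the reader won't take the polymer out of the tubes. If my polyplex backgrounds fall too, that single cell will flatter the condensation.

So I need a polymer-and-dye tube for every concentration, in the same run as dye alone and free plasmid with dye. I shouldn't assume that the drop will be the same size in these tubes. I'll export raw fluorescence so that the software doesn't subtract a baseline for me.

One column will show the drop, and two more will compare it with the net free-plasmid signal and the leftover polyplex signal. The matched result will be 100 × (polyplex − partner polymer tube)/(free plasmid − dye alone). I can call that workable, but calling it more accurate would go beyond what is known.

If the drop is immaterial in both comparisons, I'll keep the single cell. If it counts in either, every sample gets its partner blank.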